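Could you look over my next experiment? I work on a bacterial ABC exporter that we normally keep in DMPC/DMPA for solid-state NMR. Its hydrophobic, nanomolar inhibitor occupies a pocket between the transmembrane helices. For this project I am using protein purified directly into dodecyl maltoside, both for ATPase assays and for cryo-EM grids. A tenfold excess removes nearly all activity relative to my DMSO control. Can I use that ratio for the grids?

Rates like yours come from transporters held in detergent micelles, with the inhibitor exchanging among water, micelles and its pocket. A fall in ATP hydrolysis relative to matched solvent therefore reports how well the compound works in that environment.

Carrying a dose forward becomes risky when the structural sample is in liposomes and the drug has to enter through the bilayer. Short, saturated mixtures such as DMPC/DMPA can support activity while requiring far more inhibitor than native-like lipids, possibly because penetration is poor. Support for that effect is limited, but it would warrant titrating in both mixtures. Your assay and grids both use dodecyl maltoside, however, so neither has a bilayer to penetrate. Take the inhibition at face value and go ahead.

1. Use the same protein preparation and buffer for the assay and grids. Keep detergent levels as close as practical, since extra micelles take up hydrophobic compounds.

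2. Concentrate the protein first, then add the tenfold excess. Keep DMSO at a level that both the protein and grid preparation tolerate.

3. Preincubate for the time and at the temperature that worked in your assay, and spin briefly to remove any aggregates.

4. Confirm inhibition on an aliquot against a matched solvent control. If you must dilute it, keep the free inhibitor comfortably above its dissociation constant.

5. Freeze the treated sample, together with a solvent-only sample if you need an unbound reference. Process both in the usual way and inspect the pocket for additional density.

The lipids you use for NMR never enter this preparation, so you have no need for a lipid comparison or a several-hundredfold dose.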